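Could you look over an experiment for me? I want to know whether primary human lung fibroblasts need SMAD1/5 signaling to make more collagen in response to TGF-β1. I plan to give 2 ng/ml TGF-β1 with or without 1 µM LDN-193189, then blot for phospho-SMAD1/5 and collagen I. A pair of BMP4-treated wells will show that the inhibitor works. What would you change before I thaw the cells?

Test the inhibitor against TGF-β itself. In MDA-MB-231 and NMuMG mammary cells, 1 µM LDN-193189 blocks BMP4-induced SMAD1/5 phosphorylation but only partly reduces TGF-β's, so your control could pass while collagen still receives that signal.

Blot LDN-193189-treated fibroblasts with and without TGF-β at the peak, typically about one hour. A stronger phospho-SMAD1/5 band with TGF-β means a residual response. In that case, add low-dose SB-431542. The mammary doses, 0.25 µM (MDA-MB-231) and 0.125 µM (NMuMG), are only starting points in fibroblasts. Measure collagen under the condition that removes the induced band and spares phospho-SMAD2.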